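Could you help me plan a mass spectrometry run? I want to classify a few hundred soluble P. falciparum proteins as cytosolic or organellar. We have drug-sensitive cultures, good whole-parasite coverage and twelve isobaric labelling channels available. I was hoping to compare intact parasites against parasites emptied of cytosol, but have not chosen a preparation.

Run vehicle, 100 nM and 1 µM KAE609 in quadruplicate for 2 h, using synchronized 30–34 h trophozoites in normal-sodium medium. Extract with 0.05% saponin prevalidated for drug-dependent aldolase release. If aldolase survives, troubleshoot stage and saponin before dose.

Classify from EXP2-normalized pellet abundance at 1 µM relative to vehicle. Dosing by growth EC50 or aldolase clearance can mislabel reluctant leakers as organellar, since an enzyme lingering at 100 nM may clear at 1 µM while mitochondrial and apicoplast signals endure. This is unproven proteome-wide, especially for large complexes, so check luminal markers and dose plateaus.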